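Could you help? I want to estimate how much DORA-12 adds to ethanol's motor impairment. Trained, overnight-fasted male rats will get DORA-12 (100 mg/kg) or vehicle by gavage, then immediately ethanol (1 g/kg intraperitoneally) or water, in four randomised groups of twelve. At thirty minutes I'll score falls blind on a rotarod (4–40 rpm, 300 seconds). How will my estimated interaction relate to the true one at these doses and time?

The four groups allow the interaction to be estimated as a difference of differences: the effect of DORA-12 with ethanol, minus its effect with water. Bias would require something that distorts this contrast in particular.

One possibility is that DORA-12 changes ethanol exposure. Intraperitoneal injection bypasses the stomach, so altered gastric emptying cannot matter much, and absorption is largely complete well before testing. A dose of 1 g/kg should give a blood level of roughly 100 mg/dl, while rats eliminate roughly 30–50 mg/dl per hour. Even halving clearance throughout the thirty minutes would therefore add only about 10 mg/dl. Such inhibition is itself unlikely, because ethanol is cleared mainly by alcohol dehydrogenase, which an orexin antagonist has no evident reason to block, and the oral drug needs time to arrive. Any exposure difference should be too small to create or conceal a substantial interaction.

The other concern is the bounded scale. If ethanol alone made rats fall almost immediately, further impairment would be invisible, and if most rats lasted 300 seconds, small deficits would be missed. However, 1 g/kg is a modest dose that should leave room for worsening, and acceleration to 40 rpm usually brings trained rats off before the cutoff. The ethanol-only and double-control latencies will show directly that this room exists.

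The estimate should therefore track the true interaction on fall latency at these doses and this time, with sampling error but no important systematic bias. With twelve rats per group, its standard error will be about 0.58 times the within-group standard deviation, so small interactions will remain unresolved. The likeliest result is modest impairment from ethanol and little extra from DORA-12, since orexin blockade promotes sleep from which animals are readily roused. A near-zero estimate can be taken at face value within its confidence interval.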